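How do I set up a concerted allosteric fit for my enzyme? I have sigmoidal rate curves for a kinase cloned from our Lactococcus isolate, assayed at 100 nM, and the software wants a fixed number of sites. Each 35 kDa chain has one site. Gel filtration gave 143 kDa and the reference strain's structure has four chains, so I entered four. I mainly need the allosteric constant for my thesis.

Gel filtration masses come from comparing a diluted protein's hydrodynamic size with standards, so a compact or dissociating hexamer can read as four chains. Your allosteric constant depends strongly on that count. Before fitting, compare your isolate's sequence with the structure's, since one cysteine can alter assembly, and run gels with and without reductant. Then use mass photometry in assay buffer at 100 nM and neighbouring concentrations, with and without DTT, ideally backed by native mass spectrometry. Enter the count found under assay conditions. If assemblies coexist, one fixed count is inadequate.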